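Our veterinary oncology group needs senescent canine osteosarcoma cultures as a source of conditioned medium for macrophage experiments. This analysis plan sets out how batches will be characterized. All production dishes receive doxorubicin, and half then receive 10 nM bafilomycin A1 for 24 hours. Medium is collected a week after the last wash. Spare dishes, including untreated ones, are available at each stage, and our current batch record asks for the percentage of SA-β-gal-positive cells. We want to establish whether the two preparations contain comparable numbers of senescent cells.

SA-β-gal positivity will be removed from the batch criteria. The stain reports a lysosomal enzyme, and a day of bafilomycin can leave it almost blank a week later in cells that still appear senescent. Any definition requiring blue cells, even alongside other markers, could make us reject good batches. LysoTracker brightness and side scatter will not serve as checks, since both can rise while staining fails.

**Sampling.** We will count and sample both preparations and untreated cultures before bafilomycin, at washout and at medium collection.

**DNA content.** Harvested adherent cells will be fixed in 70% ethanol and stained with propidium iodide and RNase. We will acquire at least 10,000 events on a logarithmic scale, removing doublets while retaining giant cells. Histograms will be aligned on the untreated G1 peak, defined as 2C, with common gates at 2C, 4C, 8C and 16C.

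**Calculation.** The polyploid fraction is cells above 4C divided by all intact single cells. Multiplying by the dish count gives polyploid cells per dish. Both will be reported, because delayed diploid regrowth can inflate the fraction.

**Arrest.** In parallel wells, we will score cells that are enlarged, p21-positive and unlabeled after 24 hours of EdU. Size and p21 cutoffs will be the untreated 95th percentiles. This score takes priority if polyploidy is scarce, since ploidy overlooks arrest at 2C or 4C.

**Supporting measurements.** We will measure secreted IL-8 and VEGF per cell with canine-reactive assays, along with cell death, which can also accompany raised IL-8. Spare dishes will be followed for regrowth, as some polyploid cells produce progeny.

**Validation.** Evidence for the interference comes mainly from one colon cancer line at one dose, and both replacement scores need validation in dog cells. We will therefore record SA-β-gal separately and look for broad agreement in doxorubicin-only batches. If only the stain falls after bafilomycin, we will suspect interference.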